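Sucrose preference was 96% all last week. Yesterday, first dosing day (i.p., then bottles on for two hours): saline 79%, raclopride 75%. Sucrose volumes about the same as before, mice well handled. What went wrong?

My best bet is the injection itself. An unfamiliar i.p. injection, even of saline, can make well-handled mice drink extra water while sucrose intake holds, probably through stress. It takes very little: against 1.5 mL of sucrose, going from 96% to 79% means water rising from 0.06 to 0.4 mL. The saline group fell too, so this is no evidence of reduced reward. The response isn't established for every setup, so rule out three other things both groups shared.

1. The bottles may have dripped if you mounted them and then moved cages, or opened lids to dose cagemates. Sucrose drips are easily lost in the larger reading. Finish injecting, rack the cage, then insert the bottles gently and leave them alone.

2. The vehicle may have been hypertonic. Check that it was 0.9% saline or 1x PBS, with no concentrated stock or cosolvent, and remake the drug in fresh commercial saline.

3. Dosing may have lengthened the time without water or delayed the session. Stagger injections so that every mouse keeps last week's timing.

Look first at the individual water values. A few large losses or damp bedding suggest leaks, whereas a consistent rise suggests drinking. Then run one session comparing yesterday's saline, fresh saline and handling alone, with three or four empty cages put through exactly the same motions. A rise with both salines but not handling implicates the injection. Loss in the empty cages means drips, a rise only with the old saline implicates the solution, and a rise in all the mice alone points to timing or handling. If it stays unclear, film the spouts or use lickometers.

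I wouldn't read anything into 75% versus 79%. Give saline right before sessions on consecutive days up to the drug day, since the response can persist with gaps. Allow up to two weeks, until water intake and preference on injected days are back in last week's range for about three sessions, and use those as baseline. Then repeat the raclopride alongside a saline group, weighing bottles to 0.01 g and reporting both intakes. If sucrose intake still doesn't move, revisit the dose and add a 30-minute reading, because two hours can hide a brief effect.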